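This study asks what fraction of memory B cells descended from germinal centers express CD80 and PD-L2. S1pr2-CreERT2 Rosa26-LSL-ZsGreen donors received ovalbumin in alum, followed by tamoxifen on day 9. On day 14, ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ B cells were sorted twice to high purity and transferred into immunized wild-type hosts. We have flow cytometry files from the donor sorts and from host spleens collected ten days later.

Reporter expression can misidentify memory origin in an intact S1pr2-CreERT2 mouse, because the driver also marks activated B cells that become memory without entering a germinal center (GC). Separating those populations calls for a division-history reporter. Here, however, the only labeled cells given to the hosts were purified GC cells, and the hosts cannot generate a label themselves. The transfer establishes ancestry, so conventional gating is appropriate.

We will gate live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells. All of these will count as GC-derived memory, whatever their isotype or antigen binding. Fluorescence-minus-one controls will set the CD80 and PD-L2 boundaries. We will divide double-positive events by all labeled memory events in each host, and report event counts alongside the percentages.

Labs differ on how much GC-independent memory this driver labels, so we will check our own input by confirming the GC phenotype in the post-sort files. Conclusions will apply to memory formed by the transferred cells during their ten days in the host.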